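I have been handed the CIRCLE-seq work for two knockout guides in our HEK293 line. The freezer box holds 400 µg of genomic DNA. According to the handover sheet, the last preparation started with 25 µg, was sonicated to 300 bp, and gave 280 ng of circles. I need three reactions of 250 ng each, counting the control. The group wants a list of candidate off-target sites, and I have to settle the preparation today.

What stands out is the 400 µg in stock, alongside a preparation that already fills a reaction. Dividing 280 ng by 25,000 ng gives about 1.1% recovery. That sounds wasteful, but it is what the standard protocol expects.

I would question the fragmentation step if I had only a small biopsy, or if a full input returned just a trace of circles. Sonication can be what limits yield in those cases, and I would pilot enzymatic fragmentation before asking anyone for more material.

Do I have any such shortage? Three reactions take 750 ng of circles. Dividing by 0.011 gives about 68 µg, so three standard preparations will cover the job and leave 325 µg for repeats. Changing methods would mean buying reagents and working out a digestion time to save DNA that I can easily spare. I also have no evidence that it would detect more sites.

I will sonicate three 25 µg aliquots with the existing settings, quantify the circles, and cleave 250 ng per guide in 100 µL with 90 nM each of Cas9 and guide, running the control alongside.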